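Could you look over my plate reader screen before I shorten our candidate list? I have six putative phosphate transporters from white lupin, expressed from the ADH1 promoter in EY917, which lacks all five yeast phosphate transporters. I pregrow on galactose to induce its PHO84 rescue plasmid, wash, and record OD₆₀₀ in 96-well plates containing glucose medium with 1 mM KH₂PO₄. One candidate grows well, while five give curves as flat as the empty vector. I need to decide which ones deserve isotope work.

Repeat the screen in matched wells with and without 1 mM glycerol-3-phosphate (G3P) before dropping anything. At present, a curve rises only if the candidate can meet the cell's whole phosphorus demand from inorganic phosphate (Pi). G3P supports basal growth, on top of which a small contribution can become visible.

1. Make selective medium from phosphate-free yeast nitrogen base with ammonium sulfate, dropout mix and 2% glucose, at pH 5.8. Exclude galactose so that PHO84 stays off.
2. Prepare 0, 0.1, 1 and 10 mM KH₂PO₄ versions, equalizing potassium with KCl. Split each, and add filter-sterilized G3P to one half.
3. Pregrow all strains in selective medium with 1 mM G3P to an OD₆₀₀ of 1. Wash them and withhold all phosphorus for four hours.
4. Inoculate at the same low density, using at least three biological replicates. In every medium, include the mutant with empty vector, the mutant with a known transporter, and wild type with empty vector.
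5. Shake at 28°C and record growth for about 28 hours, continuing longer for slow Pi-only wells.
6. Compare each candidate with the empty-vector mutant in the same medium, because G3P feeds that control too.

Growth on Pi alone is the strongest outcome, so your successful candidate can already advance. An advantage that appears only with G3P and depends on Pi suggests weak transport, and that candidate should advance too. An equally large advantage in G3P without Pi does not establish transport.

For promising clones, grow cultures with 1 mM G3P plus 1 mM Pi, harvest at an OD₆₀₀ of 1, wash, and check that total phosphorus per dry mass exceeds the empty-vector value. Then use radiolabeled Pi uptake for proof.

Experience with this supplement covers few proteins, and the dose has not been optimized, so check that your controls separate. Rankings may differ on agarose plates, and function in lupin needs its own test.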